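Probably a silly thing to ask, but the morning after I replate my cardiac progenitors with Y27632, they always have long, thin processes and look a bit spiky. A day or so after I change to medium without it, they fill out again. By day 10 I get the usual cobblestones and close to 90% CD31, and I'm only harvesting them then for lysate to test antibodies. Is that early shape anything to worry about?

No, that's the normal response to Y27632. Inhibiting ROCK relaxes the actin and myosin cytoskeleton, so cells put out long, thin processes, then fill out again once the drug is removed. With the usual cobblestones and close to 90% CD31 on day 10, your cultures are well suited to making lysate for antibody testing, so carry on as you are.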